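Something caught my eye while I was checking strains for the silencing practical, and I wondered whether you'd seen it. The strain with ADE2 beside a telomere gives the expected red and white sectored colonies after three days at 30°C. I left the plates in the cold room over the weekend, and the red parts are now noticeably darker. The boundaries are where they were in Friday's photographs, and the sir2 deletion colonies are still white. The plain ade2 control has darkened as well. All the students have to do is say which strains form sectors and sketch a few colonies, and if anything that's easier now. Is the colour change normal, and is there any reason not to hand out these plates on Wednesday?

Yes, that's normal, and the plates are fine to hand out on Wednesday. Cells without ADE2 activity accumulate an adenine pathway intermediate that forms a red pigment in the vacuole, and the colour keeps deepening in the cold. People routinely refrigerate these plates for a few days to make sectors easier to score.

Your controls agree. The plain ade2 strain darkened too, the sir2 deletion stayed white because it expresses ADE2, and the unchanged boundaries show that you're seeing the same sectors more clearly.

Keep the plates at 4°C, bagged and agar side up, and bring them out about half an hour before class so the condensation clears. White paper underneath helps students pick out thin red sectors, and Friday's photographs make a handy spare for anyone with a crowded plate.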